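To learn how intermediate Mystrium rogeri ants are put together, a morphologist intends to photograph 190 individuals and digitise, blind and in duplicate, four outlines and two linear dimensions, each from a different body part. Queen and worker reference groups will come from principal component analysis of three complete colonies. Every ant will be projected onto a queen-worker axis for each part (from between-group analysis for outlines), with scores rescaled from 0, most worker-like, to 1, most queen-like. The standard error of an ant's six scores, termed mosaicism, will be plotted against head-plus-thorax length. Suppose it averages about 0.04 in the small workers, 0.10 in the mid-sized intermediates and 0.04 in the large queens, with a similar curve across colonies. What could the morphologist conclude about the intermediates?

If this curve misled me despite good duplicates and agreement among colonies, I would suspect the scoring, which they all share. Workers anchor every axis near 0 and queens near 1, so low scatter at the ends is partly built in, and there is more room for disagreement in the middle.

But would ants have to use that room? Projection and linear rescaling would give an ant that was halfway in every part six scores near 0.5, and hence low mosaicism. A standard error of 0.10 across six scores means a standard deviation of about 0.24, against 0.10 at the ends. Even if I treat all the scatter at the ends as noise, an excess of roughly 0.22 of the whole scale remains. Digitising error would have to be about two and a half times larger in intermediates, which is unlikely and would show in the duplicates.

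I would conclude that the intermediates are mosaics, combining relatively queen-like parts with relatively worker-like ones. This fits parts shifting towards queen form at different body sizes or rates, without proving that they develop independently. Plotting each part's score against length would show which parts lead and whether their order is consistent.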